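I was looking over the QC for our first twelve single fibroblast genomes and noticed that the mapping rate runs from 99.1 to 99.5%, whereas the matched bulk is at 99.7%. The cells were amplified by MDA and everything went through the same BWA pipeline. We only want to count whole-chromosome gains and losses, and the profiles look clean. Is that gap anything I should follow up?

No, that gap doesn't need following up. Mapping rates of 99.1 to 99.5% are excellent for MDA single cells, and a few tenths of a percent below bulk is what you'd expect. Amplification produces some chimeric molecules and primer-derived material that align poorly, and the bulk never went through that step. Substantial contamination with nonhuman DNA or a failed reaction would usually pull the rate down much further.

It also won't affect your chromosome counts. A trisomy raises a chromosome's relative coverage by about 50% and a monosomy halves it, while a small overall loss of reads disappears when you normalize each cell. The evenness of coverage matters much more, and your clean profiles already speak to that.

I'd keep all twelve and go on to calling. If you haven't settled on parameters, remove duplicates, keep reads with mapping quality of at least 30, and count them in GC-corrected bins of around 1 to 5 Mb, which smooths out much of the local MDA noise. Scale each cell's autosomal median to two copies and take the median for each chromosome. A real gain or loss should sit near three or one along the chromosome's whole length. If the donor is male, the X gives you a handy built-in check of what a single copy looks like.

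For the next batches, use these twelve as your baseline, and judge cells mainly on the scatter between neighboring bins.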